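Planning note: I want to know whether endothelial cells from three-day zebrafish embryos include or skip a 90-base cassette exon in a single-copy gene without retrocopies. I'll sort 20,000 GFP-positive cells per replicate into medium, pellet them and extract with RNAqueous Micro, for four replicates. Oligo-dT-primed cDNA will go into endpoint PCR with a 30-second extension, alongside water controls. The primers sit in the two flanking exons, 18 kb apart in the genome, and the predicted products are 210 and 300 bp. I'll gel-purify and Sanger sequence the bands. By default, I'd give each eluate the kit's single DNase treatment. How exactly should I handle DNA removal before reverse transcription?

Residual genomic DNA matters in RT-PCR when it can yield a product that is mistaken for cDNA. Repeated digestion and stringent checks are valuable when primers lie within one exon, span a short intron or also match a processed pseudogene. A small silica-column preparation will probably carry some DNA, and a single digestion may leave a trace, so the issue is what that trace could do in this assay.

The genomic product would be about 18 kb, far beyond what a 30-second extension will amplify under ordinary PCR conditions. Even if it formed, it could not be confused with bands of 210 and 300 bp. Unspliced pre-mRNA, which oligo-dT can capture at internal A-rich stretches, faces the same length barrier. An intronless genomic copy could mimic either isoform, but the gene is single-copy and has no retrocopies.

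Mispriming elsewhere in the genome could produce a short band by chance. Sanger sequencing will distinguish that from a true product, since the expected exon junctions exist only after splicing. Carryover of earlier amplicons would have the correct sequence, but it is a PCR contamination problem that the water controls address and further digestion of the RNA would not solve. Nor should trace DNA appreciably compete with the cDNA, because it supports no exponential amplification from the intended sites.

More aggressive removal also has a cost. Twenty thousand small embryonic cells will probably yield only tens of nanograms of RNA, and another digestion and cleanup could lose enough to make a minor isoform harder to see.

The risk of genomic DNA producing a false inclusion or skipping call is negligible. Each eluate should receive the kit's single DNase treatment and inactivation step as written, with the supernatant transferred clear of the inactivation reagent, and then go into reverse transcription as usual.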